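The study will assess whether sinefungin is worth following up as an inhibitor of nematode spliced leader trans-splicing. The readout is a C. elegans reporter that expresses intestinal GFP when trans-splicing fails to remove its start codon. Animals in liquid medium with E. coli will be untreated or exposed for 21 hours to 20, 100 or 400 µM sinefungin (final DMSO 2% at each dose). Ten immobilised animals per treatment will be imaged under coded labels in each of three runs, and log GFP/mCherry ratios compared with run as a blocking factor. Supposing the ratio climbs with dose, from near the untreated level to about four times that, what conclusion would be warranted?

Your treated animals differ from the untreated ones in receiving 2% DMSO as well as sinefungin, so solvent stress could contribute to the signal. However, DMSO is constant across the doses, and the 20 µM group sits near the untreated level. The solvent alone therefore does little, and it cannot explain a fourfold climb within the series. It may help uptake, but the response would still depend on the drug.

The ratio also assumes that mCherry is a steady reference. Sinefungin is an S-adenosylmethionine analogue and could depress gene expression generally. To produce the whole effect, though, mCherry would have to fall by about 75% while GFP held steady. That is unlikely for a stable protein over 21 hours, and the separate channels in your images will show whether GFP itself rose.

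You could conclude that sinefungin activates the reporter in a dose-dependent way, consistent with impaired trans-splicing, and is worth following up. This would not establish direct or selective inhibition, since the effect could arise through methylation of RNA caps or other substrates. The next step is RT-qPCR of trans-spliced and outron-retaining endogenous transcripts, including a DMSO-only group.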